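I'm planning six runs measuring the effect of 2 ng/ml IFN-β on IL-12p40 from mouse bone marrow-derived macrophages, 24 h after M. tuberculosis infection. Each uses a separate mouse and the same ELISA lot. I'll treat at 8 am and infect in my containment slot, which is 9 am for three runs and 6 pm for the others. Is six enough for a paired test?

Runs are replicates only if they estimate the same effect, and yours differ in the delay between treatment and challenge. Cells keep changing after a signal, so a late challenge can draw a different response.

Your delays are one hour and ten. The morning runs should show a fall and the evening runs a rise, so pooling could suggest that IFN-β does nothing.

Near infection, IFN-β reduces IL-12p40 and TNF-α. Given 8–12 h ahead, it increases them, perhaps by priming, even though IL-10 still climbs. You thus have two experiments of three runs each. For six true replicates of suppression, treat at 5 pm on evening days. If you want both effects, include both delays in every run, infect together, and analyse each delay separately as a ratio to its untreated infected wells.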